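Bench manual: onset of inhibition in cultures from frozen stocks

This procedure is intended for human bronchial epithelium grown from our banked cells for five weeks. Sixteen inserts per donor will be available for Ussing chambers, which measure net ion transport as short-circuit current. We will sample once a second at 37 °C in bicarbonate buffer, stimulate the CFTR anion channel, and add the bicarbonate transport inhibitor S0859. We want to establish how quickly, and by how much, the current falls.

The choice of S0859 determines the analysis. In human bronchial cultures it causes a small, short-lived rise ahead of a modest decline, so a fit from addition mixes opposing responses.

1. Plot secretion as positive, because some rigs display both secretion and the transient downward.

2. Prepare matched controls to expose the rise. Give amiloride to stop sodium absorption, 10 µM CFTRinh-172 to block CFTR, 100 µM CPT-cAMP as stimulant, and bumetanide to stop chloride uptake. Add S0859 or solvent, and time any transient.

3. Treat test cultures alike, but save CFTRinh-172 for the end. Let the current steady before S0859, so that earlier responses stay out of the fit.

4. Choose the window, which is the most important decision. If blocked drug and solvent traces match and test traces show no rise, start after mixing. If there is a transient, first try starting after it ends.

5. Inspect the blocked trace before any subtraction. If it regains baseline, you can try subtracting it instead, although CFTR block may alter the transient's size. If it settles lower, subtraction removes real inhibition, so exclude the early window or use the plateau. S0859 still inhibits current in pig bronchial cultures lacking CFTR.

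6. If the early decline is essential, test CaCCinh-A01, a calcium-activated chloride channel blocker that can also inhibit CFTR. There is no established dose. Try pretreating with the lowest that removes the transient and spares stimulated current, and omit it if none does.

7. Fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A. Call τ an apparent time constant, because it includes drug access.

8. Express the plateau drop as a share of total CFTR current, which is stimulated current before bumetanide minus current after CFTRinh-172. Use the absolute drop if the blocked trace settled below baseline, since it includes CFTR-independent current.

9. Refit from a later point, because these adjustments have not been validated for rates. Report τ if it is stable. If it shifts, or the transient covers most of the decline, report plateau inhibition alone.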